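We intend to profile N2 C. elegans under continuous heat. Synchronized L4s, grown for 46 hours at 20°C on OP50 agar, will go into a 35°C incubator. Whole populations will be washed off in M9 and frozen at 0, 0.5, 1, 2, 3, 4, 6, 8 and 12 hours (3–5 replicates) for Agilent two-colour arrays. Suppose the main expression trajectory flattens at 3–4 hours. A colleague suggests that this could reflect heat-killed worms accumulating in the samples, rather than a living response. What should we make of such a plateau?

Washing off whole populations collects dead worms along with live ones, so the colleague's mechanism is possible in principle. To flatten the trajectory at 3–4 hours, however, dead animals would have to supply a large share of the RNA by then. N2 worms on agar at 35°C generally survive exposures of that length, with substantial death appearing later, roughly from 6–8 hours onward depending on conditions. Agar and plastic also take time to warm in an air incubator, which shortens the effective exposure. Worms damaged enough to die later are still alive at collection, and actual carcasses tend to lose RNA, reducing their contribution. Mortality is therefore a reasonable concern at 8 and especially 12 hours, but a poor explanation for the onset of the plateau.

The handling deserves a look as well. M9 cools the worms and removes their food, which could start recovery or starvation responses. A wash of a few minutes followed by prompt freezing is brief compared with hours of heating, and it is applied at every time point, so it should not create a bend at one particular time. On the arrays, strongly induced heat-shock transcripts could saturate their spots, but this would affect a small, identifiable set of probes rather than the main trajectory across many genes.

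The plateau is best read as a feature of living worms, in which the rapid early remodelling of expression has largely run its course by 3–4 hours. It does not by itself show successful adaptation, since a sustained stress response and declining transcription in injured animals can both flatten a profile. Scoring touch responses on parallel plates after a short recovery, to distinguish heat stupor from death, would document survival and show how cautiously to treat the last time points.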